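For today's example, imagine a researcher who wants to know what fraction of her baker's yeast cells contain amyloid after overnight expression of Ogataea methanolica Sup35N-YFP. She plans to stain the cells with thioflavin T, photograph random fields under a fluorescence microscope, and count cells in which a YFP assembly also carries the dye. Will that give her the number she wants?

Stain the cells and count those with dye-positive assemblies, just as she proposes. Filaments of this fusion bind thioflavin T, and 30 μM for 20 minutes is suitable. As in any two-color experiment, she should check for bleed-through, set the background with cells lacking the fusion, and hold her exposures constant.

Some of you will remember this protein as troublesome. On detergent agarose gels, its polymers enter only after boiling, and boiling does not reduce them completely to monomer. Someone expecting an unheated smear that disappears with heat would miss the amyloid. If she were running such a gel, she would need to look for polymers in both a room-temperature aliquot and a boiled one.

But look at what she is measuring. The filaments remain in the cells, where the dye reaches them. Nothing is boiled, and nothing has to migrate into agarose, so neither behavior affects her count. She should go ahead, divide the positive cells by all the cells examined, and report that fraction.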